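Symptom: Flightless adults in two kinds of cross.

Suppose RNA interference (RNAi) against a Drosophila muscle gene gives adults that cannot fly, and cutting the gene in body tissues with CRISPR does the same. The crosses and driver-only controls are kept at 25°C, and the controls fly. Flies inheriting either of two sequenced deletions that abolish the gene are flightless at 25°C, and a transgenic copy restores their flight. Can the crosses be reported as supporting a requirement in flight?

Assessment: Yes, this is the expected result, and nothing needs fixing.

Matching defects become a problem when they are the only grounds for calling a gene necessary. With the fly gene pkm, strong RNAi and CRISPR in body tissues each leave adults stuck in the food, whereas flies that inherit a disabled copy from both parents lack the defect. A claim resting on two such reagents therefore has to wait for a sequence-confirmed null, meaning an animal with no working gene.

Here the deletion stocks supply that evidence. They are verified by sequencing, they fail at the same task at the same temperature, and they recover when the gene is put back. The requirement stands on those flies, and the two crosses are reasonable support for it.

Action: Score flight as usual, giving the number of fliers and the total tested for each genotype. Present the deletions and their rescue first, followed by the RNAi and CRISPR results, and state that the gene is required for flight at 25°C.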